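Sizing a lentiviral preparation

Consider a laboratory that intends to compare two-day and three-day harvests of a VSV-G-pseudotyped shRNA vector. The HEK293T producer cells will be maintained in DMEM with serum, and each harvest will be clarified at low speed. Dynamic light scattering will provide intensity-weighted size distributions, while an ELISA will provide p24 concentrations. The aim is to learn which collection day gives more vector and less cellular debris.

It is tempting to assign everything much larger than 100 nm to debris. However, serum-grown VSV-G vector travels in clusters that register at about 400-500 nm, so that rule counts product against the harvest. Cleaning the sample compounds the error: after dilution in PBS, a 0.2 µm filter retains roughly half the p24. Both harvests should therefore be sized and assayed unfiltered.

Clusters are recognized by their response to serum. Dilute one aliquot tenfold in prefiltered, calcium-free PBS, where they persist. Dilute another tenfold with FBS brought to 10% v/v, where the abundance of serum protein relative to virus disperses them. Measure each beside its own blank, before and after 0.2 µm filtration, holding attenuation and measurement position constant.

Work promptly and below pH 7.4. Match serum, pH, calcium and standing time between the two days, particularly as p24 readings depend on the diluent.

When serum eliminates the large peak and the scattering above the blank survives filtration, assign that peak to vector, and choose the collection day on the unfiltered p24 values.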